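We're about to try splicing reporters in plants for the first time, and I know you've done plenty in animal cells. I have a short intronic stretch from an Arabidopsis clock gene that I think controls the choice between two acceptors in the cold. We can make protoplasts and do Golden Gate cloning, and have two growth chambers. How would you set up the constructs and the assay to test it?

I'd build a native minigene and read it by RT-PCR. Clone the whole intron, both acceptors and the flanking exons behind the UBQ10 promoter, fused to GFP. Make the wild type, two different length-preserving substitutions of your stretch, and a knockout of each acceptor as size markers. Spare the branch point and polypyrimidine tract, and keep the substitutions similarly AU-rich, since plant intron recognition depends on that. If either isoform introduces a premature stop, put the cassette in the last intron position, near the stop codon, to limit nonsense-mediated decay.

Transfect about 100,000 mesophyll protoplasts with 10 to 20 µg of clean plasmid using PEG. Let them recover overnight at 20 to 22°C, then split each transfection between that temperature and your cold condition, perhaps 12°C. Match the lighting and harvest both together after 3 and 24 hours, since circadian time matters. Use three independent preparations, swapping chambers between runs.

DNase-treat the RNA and amplify for about 25 cycles with a reporter-specific primer, including no-RT controls. Resolve close acceptors by polyacrylamide or capillary electrophoresis. You're looking for both mutants to change the size of the cold response.

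Pilot the wild type first, alongside the endogenous transcript. If only the endogenous gene responds, try less plasmid or more gene context. If neither does, move to stable lines.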